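Whatever makes a living process visible can also change it, and giving it to the controls merely changes them too.

Consider the driver lines used to label fly neurons. One can apparently stunt the branches of the cells it marks, possibly by being toxic. Bright, repeatable images then understate a neuron's reach, and an independent view is needed to tell.

Or consider an antibody that marks a protein leaving endothelial cells, but also traps it. Neither the antibody nor an actin-disrupting drug alone does much to fusion between secretory granules. Together they greatly increase it, probably because retained cargo stalls membrane retrieval, and the drug gets the blame.

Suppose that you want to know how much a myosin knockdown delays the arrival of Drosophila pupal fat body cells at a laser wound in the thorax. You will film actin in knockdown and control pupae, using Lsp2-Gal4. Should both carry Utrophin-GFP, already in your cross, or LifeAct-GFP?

Both groups will have a label bound to the structure under test. Such a label can move the baseline and alter the response to treatment.

- The actin reporter matches the driver and the antibody.
- Slowed travel matches the stunted branches.
- The knockdown matches the drug.

Utrophin-GFP slows these cells, probably by stabilising actin, so control arrivals may be late. It might also exaggerate or mask the knockdown's effect, although that interaction is only a suspicion.

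Take LifeAct-GFP, which does not significantly alter their migration speed. Don't substitute GMA-GFP because it is familiar in this tissue and lacks Utrophin's dense meshwork: it changes speed too, and inspecting images could miss that. Since wounding is a further condition, track nuclear mCherry in knockdown and control pupae, each with and without LifeAct-GFP. Start with about 20 per genotype, and check whether the delay is similar either way.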